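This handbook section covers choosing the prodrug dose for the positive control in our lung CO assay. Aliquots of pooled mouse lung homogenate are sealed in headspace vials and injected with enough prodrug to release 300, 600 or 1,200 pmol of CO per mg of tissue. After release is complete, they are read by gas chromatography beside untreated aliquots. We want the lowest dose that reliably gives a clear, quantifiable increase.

Each peak comes from the tissue's own CO plus whatever the prodrug has released into the vial. In a dosed animal, the addition can be small and fleeting, so the native pool of roughly 9 pmol/mg may obscure it even when treatment works. Here the smallest addition is over thirty times that pool and cannot escape. Choose directly from the measured increase.

1. Run gas standards spanning the expected amounts, because peaks outside the calibrated range cannot be quantified reliably.
2. Read at least three vials per dose with the usual CO liberation procedure, so that a leaking seal or pipetting error stands out.
3. Subtract the untreated mean and express the remainder per milligram, which isolates the added CO.
4. Divide that increase by the expected release to obtain recovery, since low recovery reveals losses or degraded stock.
5. Adopt the lowest dose meeting the laboratory's recovery and precision limits. It provides a dependable control while using the least compound.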